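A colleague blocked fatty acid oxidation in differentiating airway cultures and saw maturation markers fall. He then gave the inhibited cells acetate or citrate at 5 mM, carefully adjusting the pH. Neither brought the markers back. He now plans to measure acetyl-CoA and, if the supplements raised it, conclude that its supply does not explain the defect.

That measurement cannot justify his conclusion. Either supplement can suppress differentiation unaided, perhaps through feedback on fatty acid oxidation, even while supplying acetyl-CoA. He should first compare each supplement alone with vehicle, then repeat the rescue at a dose that spares the markers, if one exists.

He should also see whether blocking SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA, mimics the defect. It can decrease ciliation, but a convincing null needs demonstrated depletion plus knockdown or BMS-303141. With reports few and mixed, anyone repeating this should verify both responses in their own cultures.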